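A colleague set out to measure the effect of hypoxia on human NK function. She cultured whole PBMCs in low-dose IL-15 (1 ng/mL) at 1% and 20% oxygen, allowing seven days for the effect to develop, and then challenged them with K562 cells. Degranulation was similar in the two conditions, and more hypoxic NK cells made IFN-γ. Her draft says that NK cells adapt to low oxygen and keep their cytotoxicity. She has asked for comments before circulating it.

The harvest day undermines this conclusion. Over a week, normoxic NK cells proliferate and lose cytokine output with successive divisions, while hypoxic cells barely divide and keep theirs. A declining control can therefore produce her IFN-γ result without adaptation. Degranulation also tends to equalize by then, although division explains that less well. I would repeat the work as follows.

1. Move the main flow harvest to day 3, when both responses should be lower in hypoxia. This is the change that matters most.
2. Keep whole PBMCs and K562 targets. Enriched NK cells tend to show little difference on either day. Antibody-coated targets give a day 3 degranulation deficit in both preparations, without a clear IFN-γ deficit.
3. Label with a division-tracking dye before seeding, and pilot days 3 and 7 in a few donors to establish local effect sizes.
4. Run the five-hour challenge at each culture's own oxygen level, including wells without targets.
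5. For each donor and marker, use percentages of positive NK cells to calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Show both arms beside the ratio so that a falling control is visible.
6. Wherever hypoxic IFN-γ is higher, compare cells with equal division counts. A narrower gap points to proliferation.
7. Measure target death before making any claim about cytotoxicity. Expect killing to start declining by day 3 and to remain impaired on day 7 despite normal CD107a. Granzyme B and TRAIL fall alongside it, so granzyme B staining offers support if cells are scarce.

The evidence for this timing is narrow, and day 3 is not a proven optimum. It also comes from pressurized hypoxic cultures, and pressure can raise degranulation, so the pilot should use her own equipment. High-dose IL-15 or feeder-expanded cells would need their timing established afresh.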